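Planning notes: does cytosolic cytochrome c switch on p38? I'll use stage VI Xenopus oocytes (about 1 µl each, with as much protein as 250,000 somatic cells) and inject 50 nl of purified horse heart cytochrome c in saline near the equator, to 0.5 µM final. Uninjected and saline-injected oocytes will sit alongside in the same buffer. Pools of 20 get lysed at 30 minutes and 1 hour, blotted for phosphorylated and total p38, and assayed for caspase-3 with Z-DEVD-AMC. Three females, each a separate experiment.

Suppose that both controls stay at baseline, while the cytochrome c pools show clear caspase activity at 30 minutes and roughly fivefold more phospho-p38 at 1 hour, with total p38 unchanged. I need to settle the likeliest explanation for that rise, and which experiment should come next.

Most likely, cytochrome c activates caspases, which then switch on p38. Next I'll inject it with or without a caspase inhibitor such as Z-VAD-FMK, with matched vehicle, confirming that DEVD cleavage is blocked.

Cytochrome c triggers Apaf-1 and caspase-9, and caspase-3 can activate upstream stress kinases by cleavage. The timing fits, and the saline control excludes puncture and volume effects. Could foreign protein itself stress the oocyte? The dose is 0.5 pmol, roughly 6 ng of a soluble, folded protein amid tens of micrograms of soluble oocyte protein, far too little for a plausible proteotoxic burden.

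If inhibition abolishes the phospho-p38 rise, p38 lies downstream of caspases. Persistence would indicate a caspase-independent route.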